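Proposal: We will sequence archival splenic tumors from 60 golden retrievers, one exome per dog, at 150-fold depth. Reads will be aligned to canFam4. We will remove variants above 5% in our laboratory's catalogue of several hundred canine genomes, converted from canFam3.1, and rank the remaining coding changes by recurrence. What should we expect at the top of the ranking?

Review: With no normal sample from each animal, an older catalogue alone decides what is inherited. A catalogue can be silent about an allele because its methods never captured it, and a filter cannot tell that silence from rarity. Ranking by recurrence then favors the commonest of the overlooked alleles.

In human tumor exomes on GRCh38, updating gnomAD can remove about a quarter more variants at this cutoff, probably in part because of losses during conversion between builds. That figure can't be transferred to dogs, but your catalogue is also converted. I suspect that some leading hits will be ordinary retriever polymorphisms, which could be reported as new drivers.

To find out, annotate the same normalized calls with your catalogue and with a current one called directly on canFam4, keeping absent entries separate from zeros. Calculate 100 × (new removed − old removed) / old removed. Split the gain by variant type, and by whether the old entry was missing or merely below 5%. If omissions matter, highly recurrent hits should turn up as blank in the old resource and common in the new. For the final ranking, exclude variants above the cutoff in any current exome, genome or breed panel available. Before calling a leading survivor somatic, test it in normal tissue from the same dog.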